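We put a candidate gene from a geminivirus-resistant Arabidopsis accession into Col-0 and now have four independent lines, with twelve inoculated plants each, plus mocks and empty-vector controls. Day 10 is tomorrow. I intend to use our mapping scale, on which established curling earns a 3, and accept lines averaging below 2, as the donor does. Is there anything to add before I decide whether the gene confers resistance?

Drop that cutoff. A lone gene can suppress chlorosis and lower virus tenfold or more while barely changing curling, so your scale could fail protected lines. Rate each symptom separately from 1 to 5, blind against matching mocks, on days 10, 14 and 28, without combining scores. Compare each with empty-vector controls using Mann–Whitney tests corrected for multiple comparisons. Measure viral DNA in young leaves by qPCR, dividing control load by line load. Reproducibly lower load plus one reduced symptom in independent lines shows resistance. Report whatever persists as incomplete protection.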